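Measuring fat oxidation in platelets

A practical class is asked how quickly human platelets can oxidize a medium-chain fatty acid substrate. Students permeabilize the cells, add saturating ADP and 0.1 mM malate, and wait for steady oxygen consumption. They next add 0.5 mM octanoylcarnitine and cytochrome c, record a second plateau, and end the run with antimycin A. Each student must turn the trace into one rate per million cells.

Subtract the low-malate plateau from the plateau after cytochrome c, and normalize to the cell count. This gives the required fatty acid oxidation rate.

Octanoylcarnitine can mislead when it is added to permeabilized platelets or PBMCs already uncoupled on NADH-linked substrates, because it may reduce flux and understate electron transfer capacity. Here the students used no uncoupler, and their endpoint is ADP-stimulated fat oxidation. That is the appropriate setting for this substrate, so the ordinary subtraction stands and no additional run is needed.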